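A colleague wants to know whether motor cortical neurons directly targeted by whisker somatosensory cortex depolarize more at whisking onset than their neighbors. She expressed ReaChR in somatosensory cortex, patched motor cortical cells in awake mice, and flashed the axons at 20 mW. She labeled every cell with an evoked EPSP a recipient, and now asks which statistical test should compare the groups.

The labels need fixing first, because locally relayed excitation also produces EPSPs. In about 15 calibration cells in vivo, she should measure onset latency, apply 1 mM TTX topically, verify that injected current no longer triggers spikes, and flash again. At 20 mW, monosynaptic responses survive while relayed ones disappear, without the 4-AP that slices require.

She can then find the baseline latency dividing survivors from the rest, expected around 5 ms, and relabel her existing recordings made under matching light before comparing whisking responses. If the latencies overlap substantially, each cell will need its own TTX test.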